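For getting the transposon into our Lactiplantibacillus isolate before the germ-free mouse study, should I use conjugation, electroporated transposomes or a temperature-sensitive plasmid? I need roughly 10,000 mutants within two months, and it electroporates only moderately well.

I'd use the temperature-sensitive plasmid. It needs only a few transformants, because the mutants arise as the culture grows, so moderate electroporation is enough.

Introduce a vector with a pWV01-derived temperature-sensitive replicon, ideally carrying mariner, and recover at 28 to 30°C, typically with 5 µg/ml erythromycin if that is the marker. Grow several independent cultures, then shift to 40 to 42°C and select for insertions. Keep outgrowth short to limit siblings.

Check in the first fortnight that your isolate tolerates that temperature and really loses the plasmid, as this is the usual failure. Map about 20 insertions by week four, scale up in week five, and leave the remainder for sequencing.

The alternatives win in particular circumstances:

- Transposomes are better if a pilot gives at least 500 mutants per electroporation, since 20 shots would finish the job with no curing or heat stress. They are also my fallback if the plasmid persists.
- Conjugation is worthwhile only if you already have a donor and protocol that work with this isolate. You'd also need to check the inoculum and mice for the E. coli donor, which can survive counterselection and carry over into a germ-free gut.

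To improve electroporation, try growing cells with 1 to 2% glycine and using unmethylated plasmid DNA. Freeze the pool in single-use aliquots, and judge it by unique insertion sites, because 10,000 colonies may contain far fewer distinct mutants.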